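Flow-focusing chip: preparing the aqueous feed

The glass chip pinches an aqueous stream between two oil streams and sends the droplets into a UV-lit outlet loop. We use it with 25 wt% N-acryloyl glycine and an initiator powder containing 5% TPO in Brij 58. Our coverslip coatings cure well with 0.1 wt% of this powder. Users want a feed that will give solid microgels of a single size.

1. Start at 0.001 wt% powder, or the lowest loading that reliably gels. The powder is mostly surfactant, so the coating recipe can lower interfacial tension enough to make the junction jet unevenly.
2. Hold the monomer at 25 wt%, because concentrated monomer gels quickly with little initiator.
3. Make lit volume divided by total flow about 20 minutes. Extend this before adding powder, since time cures without adding surfactant.
4. Verify size spread by microscopy and conversion by FTIR, because these values come from one coaxial device.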